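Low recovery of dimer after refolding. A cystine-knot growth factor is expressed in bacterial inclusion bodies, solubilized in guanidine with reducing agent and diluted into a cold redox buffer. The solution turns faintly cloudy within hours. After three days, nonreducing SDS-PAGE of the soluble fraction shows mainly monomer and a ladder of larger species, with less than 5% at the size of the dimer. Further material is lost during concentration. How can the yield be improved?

The likeliest problem is that folding intermediates aggregate before they can dimerize, with the ladder indicating incorrect intermolecular disulfides. Improve solubility first. A good starting buffer is 50 to 100 mM Tris at pH 8.5 with 1 M NaCl, 30 mM CHAPS, 2 mM EDTA, 2 mM reduced glutathione and 1 mM oxidized glutathione. Add protein slowly with stirring to about 0.1 mg/mL, since excessive dilution also hinders dimerization.

Reductant carryover is the next suspect, because it upsets the redox balance. Remove it beforehand by desalting into 6 M guanidine at pH 3 to 4. Dimerization may also simply be slow, often needing a week or more in the cold.

To distinguish these, screen 1 mL refolds, varying pH (8 to 9.5), glutathione ratio, protein concentration and CHAPS versus 0.5 M arginine. Sample on days 3, 7 and 14, quenching with iodoacetamide before nonreducing SDS-PAGE to prevent disulfide shuffling.

Some concentration loss is just misfolded protein, but native TGFβ family dimers are also poorly soluble near neutral pH. Try acidifying to about pH 3, clarifying and capturing by reversed phase, then confirm activity and recycle the monomer.

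If yields remain low, switch to mammalian secretion, including the native prodomain if there is one.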